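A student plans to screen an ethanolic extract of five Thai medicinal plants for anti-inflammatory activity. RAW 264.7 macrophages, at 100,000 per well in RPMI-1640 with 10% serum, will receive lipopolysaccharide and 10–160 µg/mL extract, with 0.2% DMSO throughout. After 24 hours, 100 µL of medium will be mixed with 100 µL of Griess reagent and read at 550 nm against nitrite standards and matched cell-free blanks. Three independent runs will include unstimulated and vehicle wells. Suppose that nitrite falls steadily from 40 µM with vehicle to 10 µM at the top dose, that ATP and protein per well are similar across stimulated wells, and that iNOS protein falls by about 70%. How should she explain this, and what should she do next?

The fall from 40 to 10 µM is a 75% reduction in nitrite, so the first question is whether treated wells simply contain fewer functioning macrophages. Toxicity would have to remove or disable most of the cells to explain it. Similar ATP and protein across stimulated wells make that very unlikely, and this is the right comparison because lipopolysaccharide itself alters growth and metabolism. DMSO is constant and cannot account for the dose response.

Treated samples also differ from the standards by containing extract. Matched cell-free blanks cancel its color and any nitrite it contributes, but they would not cancel scavenging of nitric oxide or suppression of the Griess reaction, since those losses appear only when the analyte is present. Such chemistry would have to remove about three quarters of the signal to be the whole explanation. Yet iNOS protein, measured independently, falls by about 70%, which accounts for nearly all of the change. Any chemical interference is therefore likely to be minor.

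She should conclude that the extract suppresses lipopolysaccharide-induced nitric oxide production at noncytotoxic concentrations, most likely by lowering the amount of iNOS. This supports anti-inflammatory activity in this cell model. Next she should fit an IC50, measure iNOS mRNA and NF-κB activation to locate the effect, and assay TNF-α and IL-6 to establish its breadth. A nitrite spike into extract-containing medium would cheaply confirm recovery, and testing the individual plants and their fractions would identify the source of the activity.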